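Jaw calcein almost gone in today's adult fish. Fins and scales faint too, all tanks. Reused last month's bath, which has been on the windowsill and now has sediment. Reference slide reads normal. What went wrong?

The old bath is almost certainly the problem. A month of daylight bleaches calcein, and the sediment suggests precipitation or microbial growth, either of which can leave less usable dye. Faint staining across jaws, fins and scales in every tank points to the shared solution, and the normal reference slide largely clears the microscope.

Discard it and make a fresh bath. Use your usual concentration, or 0.1 to 0.2% calcein in deionized water for about ten minutes. Bring the pH to 7.0 to 7.4 with NaOH, since the free acid dissolves poorly and makes the water acidic enough to harm fish. Filter it, match it to tank temperature, and rinse the fish in several changes of system water afterward.

Before repeating the whole batch, stain one spare fish in the fresh bath and image it at your usual settings. You can also compare a few plucked scales in old and fresh solution. Bright staining with only the fresh dye settles it. If both are faint, recheck the pH and dilution, and make sure the bath wasn't prepared in hard or salt-dosed water, whose calcium ties up the dye. If those are right, try a new bottle of powder.

Today's fish can be restained after a day or so of recovery, but leave today's intensities out of your analysis. If this was a timed growth label, record the new date as the pulse and keep in mind that a faint earlier line may show up.

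From now on, keep the stock wrapped in foil at 4 °C, or freeze aliquots, and use a fresh bath for each session when comparing brightness.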